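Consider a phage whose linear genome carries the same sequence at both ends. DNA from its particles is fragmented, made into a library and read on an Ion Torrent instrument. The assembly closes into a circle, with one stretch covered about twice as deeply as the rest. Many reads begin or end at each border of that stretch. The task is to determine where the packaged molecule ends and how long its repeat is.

Two collapsed copies double the coverage, and shared fragment ends create peaks. Now suppose the library loses d terminal bases. Peak and step both move inward by d, in every replicate, so their agreement cannot reveal d. Hence true repeat length equals apparent length plus both losses. Limited evidence shows that one loss can be around 75 bp while the other is negligible. Report approximate ends and a likely minimum length until you Sanger-sequence virion DNA outward from 150–250 bp inside each candidate. Each terminus immediately precedes the untemplated A where the signal halves.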